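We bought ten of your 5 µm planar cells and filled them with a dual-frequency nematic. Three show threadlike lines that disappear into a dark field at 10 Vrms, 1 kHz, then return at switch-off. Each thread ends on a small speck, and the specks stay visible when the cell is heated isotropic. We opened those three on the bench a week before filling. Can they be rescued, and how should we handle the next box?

Those threads are almost certainly disclinations pinned on dust that entered while the cells sat open. The field hides them by standing the director upright, but the particles remain.

A full rescue is unlikely. Try heating 10 °C above clearing and cooling at about 1 °C/min, which may remove some threads. Solvent flushing rarely shifts trapped dust and can harm the alignment or seal. Use clear areas, or keep those three for practice.

Open the next box just before filling, ideally in a laminar flow hood, wearing powder-free gloves. Check each empty cell under the microscope, fill with clean tools, and seal promptly. If specks appear only after filling, pass the mixture through a 0.2 µm PTFE filter. If freshly opened cells contain any, send us photographs and the lot number.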